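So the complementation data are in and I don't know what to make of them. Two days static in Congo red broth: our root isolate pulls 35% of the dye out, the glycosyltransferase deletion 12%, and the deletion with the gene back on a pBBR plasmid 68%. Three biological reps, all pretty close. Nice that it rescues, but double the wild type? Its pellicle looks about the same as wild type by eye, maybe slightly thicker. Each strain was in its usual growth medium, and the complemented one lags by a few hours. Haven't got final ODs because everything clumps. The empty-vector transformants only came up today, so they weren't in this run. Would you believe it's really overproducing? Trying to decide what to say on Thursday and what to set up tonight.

I wouldn't believe overproduction yet. If "usual growth medium" means only the complemented strain had antibiotic, that's my first suspect, especially if your pBBR is the gentamicin version. Gentamicin can precipitate Congo red, which pellets with the cells and looks like binding. Kanamycin is also cationic and might do the same, but that needs testing. Antibiotic stress can also alter matrix production and would fit the lag.

Real overproduction comes next, since pBBR is multicopy and the gene may be driven by a vector promoter, though the similar pellicle gives little support. Different biomass could also contribute.

Tonight, set up cell-free dye medium with and without antibiotic, incubating and spinning as usual. A red pellet or paler supernatant only with antibiotic identifies the artefact. Check one pair tomorrow and another at 48 hours. Don't subtract that loss from your 68%, since cells may change how much precipitates.

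Also start overnights, including the empty-vector transformants, with selection for the plasmid strains. Tomorrow, wash and inoculate wild type, deletion, empty-vector controls and complement at equal OD into identical antibiotic-free dye medium. Include dye-free twins for total protein, which gets around the clumping, and plate with and without selection at the end to check plasmid retention. If the excess survives normalisation, try single-copy complementation with the native promoter to test dosage.

On Thursday, I'd say: "The deletion reduces dye binding, and adding the gene back appears to restore it. The media weren't matched, so the rescue and its size are provisional until the controls are in."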